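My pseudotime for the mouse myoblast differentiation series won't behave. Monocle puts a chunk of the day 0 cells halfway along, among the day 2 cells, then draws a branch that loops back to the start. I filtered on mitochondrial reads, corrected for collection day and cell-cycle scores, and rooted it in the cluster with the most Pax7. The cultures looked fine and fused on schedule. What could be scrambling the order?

My best bet is the correction for collection day. In a differentiation series, day is the biology, so removing it pulls day 0 and day 2 cells together. Rerun without it, including any day term in align_cds or upstream integration. Correct only for a technical batch or replicate that spans time points.

Next is the cell cycle. Proliferating myoblasts form a ring that Monocle can trace as a loop, and score regression often leaves some of it behind. Regression also erases cycle exit, a real part of differentiation. Try no regression first, then regress only the difference between S and G2/M scores, which preserves the distinction between cycling and arrested cells.

Third, those day 0 cells may really be ahead, since dense patches often differentiate early, even in cultures that fuse on schedule. If so, keep them. Finally, they could be low-count cells, doublets or, in primary cultures, fibroblasts, all of which can pass a mitochondrial filter and should be removed.

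The quickest way to distinguish these is one uncorrected embedding with the misplaced cells highlighted, colored in turn by day, phase, UMI count and markers. If they rejoin day 0, a correction was responsible, and adding each back separately will show which. Grouping by Mki67 and Top2a points to the cycle. Myog and Cdkn1a with low Pax7 indicate real differentiation, while Pdgfra without Myod1 suggests fibroblasts. Unusually low or high counts suggest poor cells or doublets.

Check the root too. Reserve cells in late cultures express plenty of Pax7, so your highest cluster may be an endpoint, and a branch returning toward it could be real. Root among cycling, Myog-negative day 0 cells instead. In Monocle 3, also set close_loop = FALSE in learn_graph, since loops are allowed by default.

If the graph stays tangled, use Slingshot on uncorrected principal components with a day 0 starting cluster, and confirm that Myog rises before Myh3 and Ckm.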